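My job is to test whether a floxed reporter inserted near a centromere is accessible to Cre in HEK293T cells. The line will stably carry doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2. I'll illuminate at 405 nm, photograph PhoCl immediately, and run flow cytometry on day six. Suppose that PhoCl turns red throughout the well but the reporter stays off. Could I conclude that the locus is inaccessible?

Most people would ask whether the light reached the cells, but red PhoCl would answer that.

What bothers me is that I'd be using a sign of individual reactions to vouch for an outcome that needs two on one molecule. In any such scheme, plenty of sites can react while very few molecules finish. With independent separation at an illustrative 30% per site, 42% would lose one tether and only 9% both.

Here the tethers are the ERT2 domains, and the colour doesn't tell me that either has come away. I could end up blaming chromatin for an enzyme that never became active. In stable, inducible HEK293T cells, the flanked layout can give just this result, with conversion and no detectable recombination. The arithmetic is only a candidate explanation, because the construct with that behaviour also lacks the first 16 residues of Cre. Either way, I could conclude nothing about accessibility.

I'll test the locus directly with constitutive Cre, which should switch the reporter if it is accessible and functional. For light control, I'll change to full-length Cre with its N-terminus free, then a single PhoCl, then two ERT2 domains joined by about seven glycine-serine residues. One break will detach the pair. Because dark activity persists and grows with expression, I'll titrate from 2-10 nM doxycycline, limit induction to 24 hours, and illuminate promptly after washout. On day six I'll count only switching above the doxycycline-only control as light-induced.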